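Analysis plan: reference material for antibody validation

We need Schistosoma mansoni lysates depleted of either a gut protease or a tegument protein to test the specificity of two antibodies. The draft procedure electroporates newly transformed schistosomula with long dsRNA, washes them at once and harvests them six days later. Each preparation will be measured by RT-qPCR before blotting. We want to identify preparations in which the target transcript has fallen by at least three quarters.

The draft will probably miss this threshold, since a pulse followed by washing removes about half of a tegument transcript and at most around 15% of a gut transcript. Sustained exposure does most of the silencing, probably through early ingestion, and should alone remove over 75% of either.

We will therefore soak unpulsed larvae in 30 µg/ml dsRNA for all six days. Knockdown will be calculated as 1 − 2^(−ΔΔCt) against identically handled irrelevant-dsRNA controls, with protein loss assessed separately. Because laboratories report mixed outcomes, we will compare both procedures before preparing lysates in bulk.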